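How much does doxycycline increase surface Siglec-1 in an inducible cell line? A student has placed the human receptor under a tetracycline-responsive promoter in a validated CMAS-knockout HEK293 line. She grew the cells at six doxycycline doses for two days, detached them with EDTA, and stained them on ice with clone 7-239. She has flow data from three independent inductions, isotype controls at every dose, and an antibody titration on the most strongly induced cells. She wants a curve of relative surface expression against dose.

Begin with what the cytometer records. Each cell contributes background light plus light proportional to its bound antibody. Bound antibody is the product of surface receptor number n, the share of receptors available for binding s, and the occupancy of those available receptors q. At dose d, the median is approximately:

F(d) = b(d) + c × n(d) × s(d) × q(d)

Here b is background and c is a constant set by the fluorophore and instrument. Corrected fluorescence follows receptor number whenever s and q are the same across samples.

For 7-239, s can vary when samples differ in sialylation. Siglec-1 engages sialic acids on the same membrane, which partly hides it from this clone, and removing them increases staining without adding receptor. In that setting, the less sensitive clone 7D2 is the better measure of amount.

This student's cells lack CMAS, the enzyme that makes the CMP-sialic acid used by sialyltransferases. They cannot sialylate their surface at any dose, so there is no cis masking and s drops out. Saturating antibody holds q near one. Dividing by the top dose then removes c:

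E(d) = [F(d) − b(d)] / [F(top) − b(top)] = n(d) / n(top)

This is the standard normalization, and she can use it with 7-239 alone.

First, she confirms from her titration that the antibody saturates the brightest cells and that their signal stays on scale. Second, she gates live singlets and takes stained and isotype medians at each dose, using identical settings. Third, she examines the histograms, because a mixture of induced and uninduced cells calls for reporting the responding fraction and its median separately. Fourth, she calculates E within each induction. Finally, she plots the replicate values and their mean against dose.

A rise along that curve represents more Siglec-1 on the cell surface.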